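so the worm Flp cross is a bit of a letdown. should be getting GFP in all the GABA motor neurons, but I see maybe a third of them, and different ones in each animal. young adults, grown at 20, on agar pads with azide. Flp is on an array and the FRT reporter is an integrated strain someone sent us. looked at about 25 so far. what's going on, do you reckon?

My bet is mosaicism of the Flp array. Extrachromosomal arrays get lost during cell divisions and vary in expression, so each worm has enough Flp in a different subset of neurons. That fits your changing pattern, and 25 animals is enough to believe it.

These are the causes I'd consider, in order:

- The array is being lost or silenced. Try two or three independent lines for a quick improvement, but the lasting fix is an integrated Flp, ideally a single copy made by MosSCI or CRISPR. If you integrate the existing array, outcross it about four times.
- Flp is present but recombines inefficiently. Grow a batch at 25°C and compare L4s with day 2 or 3 adults. A rising count suggests that Flp is limiting, in which case use a worm-optimised FLP D5 under a strong GABA promoter such as unc-47.
- The reporter is dim or patchily silenced, which can happen with multicopy integrants. Make sure it's homozygous after the cross, and ask the sender whether it has labelled all these neurons with another driver. If it is the weak link, switch to a single-copy reporter.

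The most direct test is to make an array with Flp and a red marker on the same transcript, using SL2. If green largely tracks red and the missing neurons lack both, it's the array. Red cells without green point to poor recombination or the reporter. An already flipped version of the reporter, if the sender has one, separates those two, as it should light up the full set. Your co-injection marker can't settle this, because keeping the array in the pharynx, say, doesn't guarantee it in the cord.

Score against the 19 D-type neurons in the ventral cord (6 DD and 13 VD), and image soon after mounting, since long azide exposure can dim GFP. Keep this strain too, because sparse labelling is excellent for tracing individual neurons.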